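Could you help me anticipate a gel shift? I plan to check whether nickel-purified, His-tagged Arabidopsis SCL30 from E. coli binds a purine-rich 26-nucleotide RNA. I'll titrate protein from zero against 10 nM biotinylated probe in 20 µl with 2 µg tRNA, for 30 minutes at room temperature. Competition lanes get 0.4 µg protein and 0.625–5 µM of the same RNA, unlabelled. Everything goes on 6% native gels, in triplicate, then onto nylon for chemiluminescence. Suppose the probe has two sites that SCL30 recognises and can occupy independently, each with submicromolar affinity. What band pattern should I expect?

Let's put the concentrations on the board first. SCL30 is roughly 30 kDa, so 0.4 µg in 20 µl is about 0.7 µM. With only 10 nM probe, binding barely depletes the protein. If we call each site's occupancy p and take the sites as similar, the free, singly bound and doubly bound fractions are (1−p)², 2p(1−p) and p². At half occupancy, that gives us 25%, 50% and 25%. The two singly bound arrangements should run together.

Could we just be seeing a basic protein sticking to any RNA? Unphosphorylated SR proteins can do that, and identical cold RNA would compete either way. But we have roughly 4 µM tRNA, about a thousand times the probe by mass. Indiscriminate binding would mostly go to that carrier, so it is unlikely to dominate over the two recognised sites we are assuming. The tRNA may raise the apparent Kd somewhat. To claim sequence specificity, we would add a mutated competitor.

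We might also lose complexes during the run, through dissociation or aggregation in the wells. To erase the pattern, most of the complex would have to go that way. Low-salt gels tend to stabilise these interactions, so some smearing or well signal at the highest doses is more likely.

So we should expect free probe plus two shifted bands. With no protein, we see only free probe. As protein rises, the faster 1:1 complex appears first, peaks at about half the signal if the affinities are similar, and gives way to the slower 2:1 complex. In the competition lanes, we add 1.25–10 µM sites against 0.7 µM protein, so the sequence reverses. The upper band fades first, the lower band persists or briefly strengthens, and most of the label returns to free probe by 5 µM.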